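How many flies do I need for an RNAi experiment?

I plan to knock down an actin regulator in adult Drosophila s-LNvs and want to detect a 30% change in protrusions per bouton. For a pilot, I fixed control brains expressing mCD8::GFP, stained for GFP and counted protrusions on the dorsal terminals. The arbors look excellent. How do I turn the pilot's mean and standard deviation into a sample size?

Best answer: Repeat the pilot in unfixed brains first. Living s-LNv boutons carry many thin filopodia that fixation removes, even when the arbor looks excellent. Your mean and variance describe only the survivors, and adding flies cannot restore a lost difference.

Dissect each brain in physiological saline without tugging its dorsal surface. Settle it on poly-lysine glass, posterior side towards the objective, and put spacers under any coverslip. Record native GFP in saline with a water-immersion lens and low laser power. Aim to finish within about 15 minutes, checking that provisional limit with repeated stacks for beading, swelling or drifting counts. Match circadian time, temperature, reporter and copy number throughout, since temperature and membrane reporters may themselves affect remodelling.

Count blind and calculate one filopodia-per-bouton value for each brain. For 80% power at a two-sided 5% level, you need roughly n = 16s²/d² brains per group, where s is the live standard deviation and d is 0.3 times the live mean. Collect the main experiment the same way, alternating genotypes.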